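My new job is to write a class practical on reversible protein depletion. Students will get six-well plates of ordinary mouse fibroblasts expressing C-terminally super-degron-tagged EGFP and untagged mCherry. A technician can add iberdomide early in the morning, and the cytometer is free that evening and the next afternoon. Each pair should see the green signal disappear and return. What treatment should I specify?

My instinct is to make the disappearance foolproof with plenty of drug. But this intervention also has to be undone, and conditions chosen only for the strongest effect say nothing about how easily it ends. Beyond saturation I gain almost nothing, while possibly loading the cells with compound that a rinse won't remove.

That explanation is unproven for iberdomide, though the outcome is clear. Following 100 nM to 1 μM, EGFP rebounds at 3 h and has retreated by 6 h. Pairs measuring early would declare success, while those measuring late would think they had washed badly. Having them wash again at 2 h is unlikely to help.

So I'll secure the return by keeping the dose low, starting from 10 nM for 6 h. Wild-type mouse cereblon is sufficient at that concentration, halving the signal every 20–40 minutes at first, and a hundred times more is scarcely quicker.

I'll rehearse with 1, 3, 10 and 30 nM, including washed vehicle and continuously treated wells, and measure before treatment and at 0, 3, 6 and 24 h after rinsing. The handout will specify the lowest dose giving obvious depletion and no later decline. If that is 10 nM, it will tell students to expect roughly 70% of baseline at 3 h, and about the same the following afternoon.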